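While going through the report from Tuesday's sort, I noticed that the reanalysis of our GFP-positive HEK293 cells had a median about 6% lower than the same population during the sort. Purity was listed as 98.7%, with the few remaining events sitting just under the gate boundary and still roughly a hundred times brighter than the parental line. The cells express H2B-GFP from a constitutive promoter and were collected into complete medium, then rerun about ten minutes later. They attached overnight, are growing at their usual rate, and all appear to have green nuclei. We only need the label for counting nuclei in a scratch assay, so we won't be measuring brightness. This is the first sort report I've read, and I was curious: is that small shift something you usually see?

Yes, a drop of about 6% on reanalysis is common, and 98.7% purity is a good sort. Small shifts usually come from a few ordinary things:

1. The rerun happens under slightly different conditions, with the cells now in medium mixed with sheath fluid and often running at a different flow rate.
2. The same cell never gives exactly the same reading twice. Some that just cleared the gate during the sort fall just below it the second time, which fits your remaining 1.3%. At a hundred times the parental brightness, those are still clearly GFP-positive.
3. Slight instrument drift or a little bleaching from the first pass through the laser can also contribute.

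On future reports, the thing to look for is a separate population down at the parental level, which would suggest that negative cells came through. Yours are growing normally and have green nuclei, so go ahead with the scratch assay. It's worth freezing a few vials at this early passage so that you won't need to sort again.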